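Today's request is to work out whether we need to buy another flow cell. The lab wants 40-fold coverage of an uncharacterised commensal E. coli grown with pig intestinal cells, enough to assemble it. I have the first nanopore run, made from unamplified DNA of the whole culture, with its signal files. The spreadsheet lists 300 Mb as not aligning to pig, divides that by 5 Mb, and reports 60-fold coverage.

What stands out is that the 300 Mb is defined only by its failure to match pig. Host repeats and bad reads could make up most of it, so 60-fold is a ceiling. Assembling the lot might give us a snarled chromosome and plasmids made of pig DNA.

I need to count reads that are demonstrably bacterial. Nothing was amplified, so the E. coli molecules should retain Dam methylation, which pigs lack, and I can detect it without knowing the genome.

I'll redo the basecalling with 6-methyladenine detection and find the Dam sites in each unaligned read. Probabilities over 0.8 will count as methylated, those under 0.2 as unmethylated, and the rest will be ignored. A read qualifies with at least three counted sites and half or more methylated. These values aren't validated, so I'll make sure pig-aligned reads almost never qualify.

Qualifying bases divided by 5 Mb is the depth I'll report, which means we need 200 Mb. Since the filter misses some short bacterial reads, I'll compare filtered and unfiltered trial assemblies before ordering anything.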